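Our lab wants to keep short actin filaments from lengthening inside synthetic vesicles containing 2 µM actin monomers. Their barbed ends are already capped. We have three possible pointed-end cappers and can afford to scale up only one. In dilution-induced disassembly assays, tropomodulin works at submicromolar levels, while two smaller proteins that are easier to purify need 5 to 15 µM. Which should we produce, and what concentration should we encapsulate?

Titrate all three against pointed-end growth, beginning at low nanomolar concentrations, before committing to production. Your vesicles need subunit addition blocked, whereas your ranking measures protection against loss. Those activities can require concentrations two orders of magnitude apart, so you could reject the best protein or load far too much.

For each titration point, incubate the capper with seeds containing 0.8 µM filamentous actin and 8 nM capping protein. Introduce 2 µM monomers with 8% pyrene label in polymerization buffer. Calculate r, the initial slope divided by the slope without the test capper, and extend the concentrations c until inhibition levels off.

Fitting r = 1 − A·c/(K + c) gives the maximal inhibition A and midpoint K. Choose a protein with A near one and a low K, letting ease of purification settle close calls. A free concentration of 9K gives 90% of its maximal effect. Check that this dose does not nucleate new filaments.

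Large gaps are known from only one protein family, so tropomodulin may still win. Your disassembly ranking remains useful if the filaments must later survive monomer depletion.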